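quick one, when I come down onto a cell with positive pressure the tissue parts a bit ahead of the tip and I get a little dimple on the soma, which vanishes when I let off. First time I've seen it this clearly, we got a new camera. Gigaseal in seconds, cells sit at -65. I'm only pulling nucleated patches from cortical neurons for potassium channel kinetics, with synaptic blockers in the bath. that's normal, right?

Yes, that's just what a good approach looks like. The stream from the tip pushes the tissue aside and indents the membrane, which springs back against the glass when you release the pressure. The new camera is probably just showing you what was always there.

With gigaseals in seconds and cells at -65 mV, there's nothing to change. Keep using the dimple as your cue to let off, then break in and draw the nucleus out slowly under gentle suction as usual.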